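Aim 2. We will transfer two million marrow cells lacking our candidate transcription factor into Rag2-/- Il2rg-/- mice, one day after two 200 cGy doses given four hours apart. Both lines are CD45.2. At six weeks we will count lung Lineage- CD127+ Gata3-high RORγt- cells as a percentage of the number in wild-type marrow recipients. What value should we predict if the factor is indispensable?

Review: This calculation takes the recipient's contribution to be zero without measuring it. A system described as deficient may still have a floor, and although that floor barely affects a large reading, it can make up the whole of a small one. Your wild-type value would be about right and your mutant value too high. You could end up proposing a compensatory pathway to explain cells that the mutant marrow never made.

I would predict "no higher than untransplanted hosts", and add that group. Rag2-/- Il2rg-/- lungs can harbour immature cells that pass your entire gate, so passing it is no proof of donor origin. The evidence is descriptive, comes from unirradiated mice and differs among labs. Measure the background in your colony under your irradiation schedule, which you cannot assume removes it.

Because these cells lack ST2 and CD25, make both part of the ILC2 definition. Verify that this leaves essentially nothing in untransplanted lungs and a clear population in wild-type recipients. Confirm engraftment through B or T cells, then compare absolute ST2+ CD25+ counts across all three groups.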